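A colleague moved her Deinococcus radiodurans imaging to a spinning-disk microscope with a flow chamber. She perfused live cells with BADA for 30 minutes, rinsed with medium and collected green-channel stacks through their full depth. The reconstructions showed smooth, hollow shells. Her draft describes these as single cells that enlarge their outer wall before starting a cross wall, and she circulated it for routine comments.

The draft may be calling divided cells single and growing cross walls absent. A BADA pulse of this length leaves the septa of live D. radiodurans essentially unlabeled, so one shell can contain two sisters. Better optical sectioning cannot reveal wall that carries no dye.

She should repeat the run with 15 µM Nile Red present for the final 15 minutes and examine each channel alone. A red partition inside a green shell identifies a hidden septum. The labeling pattern has not been widely tested, so this also verifies it in her chamber.

To locate expansion, she should image immediately after rinsing and again one doubling later, using unexposed fields because repeated two-laser illumination can stop growth. In newly separated, symmetric pairs, she should compare one initial cell's green wall and red-only septum with the corresponding stretches around a daughter pair, omitting the newest septum. Green lengthening shows peripheral growth, and red-only lengthening shows growth of former septum. Both readings depend on normal doubling and on the label remaining in place.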